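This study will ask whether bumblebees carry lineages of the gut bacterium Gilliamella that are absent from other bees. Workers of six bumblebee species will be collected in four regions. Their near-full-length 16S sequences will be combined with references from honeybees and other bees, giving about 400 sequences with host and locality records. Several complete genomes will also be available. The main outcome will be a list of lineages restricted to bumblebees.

Host restriction will be judged across three tree methods. In large 16S datasets of marine Endozoicomonas, likelihood, parsimony and Bayesian trees disagree pairwise on about two-thirds of their splits, although several host-specific clades survive. A single tree could overstate the evidence in Gilliamella too, so we will measure the disagreement ourselves.

We will first compare 16S copies within each genome. If divergent types occur, we will classify all sequences, retain the dominant type and tabulate losses by host. This is a precaution without established benefit.

Retained sequences and outgroups will be realigned and analyzed by all three methods. Likelihood will use GTR with gamma rates, likelihood and parsimony will each receive 1,000 bootstraps, and Bayesian convergence will be checked. For each pair of trees, we will report the relative Robinson-Foulds distance, the fraction of splits not shared.

We will then construct the strict consensus, retaining only clades present in all three. A retained clade will be listed as specific if it contains only bumblebee sequences from several species and regions. Candidates that collapse will be reported as unresolved.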